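**Preparing cell-free extract**

Many processes work best at moderate intensity and decline beyond it. Yeast can be engineered to eliminate a tagged protein when given auxin, yet very high levels of the auxin receptor can leave more protein than moderate levels, possibly by occupying target and disposal machinery separately.

Likewise, cutting one DNA strand at each end of a yeast gene array can multiply its repeats, but two strong cuts may achieve less than an unequal pair, perhaps by frustrating repair. Both cases penalise the strongest option.

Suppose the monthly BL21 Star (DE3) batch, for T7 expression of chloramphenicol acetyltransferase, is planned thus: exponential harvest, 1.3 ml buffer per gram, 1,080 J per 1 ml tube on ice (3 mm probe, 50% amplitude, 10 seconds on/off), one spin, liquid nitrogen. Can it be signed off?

It commits to high intensity untested, where side effects can overtake gains. Joules stand in for receptor level or cutting strength, and at double the optimum the month's supply will be weak. Unlike those cases, this one has a subsequent rescue, run-off, which must be decided together with energy.

1. Calculate joules per millilitre, aiming for about 540.
2. Add DTT to 3 mM and clarify at 12,000 × g for 10 minutes at 4°C.
3. Near 540 J/ml, freeze directly.
4. Near 1,070 J/ml, even for T7 work, incubate for one hour at 37°C and respin before freezing. Do not assume full recovery.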